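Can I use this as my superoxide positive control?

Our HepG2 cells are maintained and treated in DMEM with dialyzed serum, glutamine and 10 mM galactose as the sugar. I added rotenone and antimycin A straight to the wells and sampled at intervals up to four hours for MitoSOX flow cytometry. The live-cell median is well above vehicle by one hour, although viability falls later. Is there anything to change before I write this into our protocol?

A shift like yours arises when a blocked respiratory chain leaks electrons to oxygen, forming superoxide that oxidizes the dye. Your control is behaving as expected, and you can keep adding the inhibitors directly to the wells.

Direct addition can disappoint when glycolytic cancer cells spend 4–6 hours with these drugs in medium containing glucose. Their signal may stay near baseline even at high doses, rising strongly only when the inhibitors are combined with glucose withdrawal. Your sugar is galactose and your serum is dialyzed, so there is essentially no glucose to withdraw. Cells grown this way also rely heavily on respiration, which fits the later loss of viability.

Use the one-hour exposure with a matched vehicle well. Stain with 5 µM MitoSOX for 30 minutes, preferably in a buffer that introduces no glucose, then wash and acquire promptly. Keep gating on live cells, because death itself does not demonstrate superoxide. Experience with these inhibitors varies among labs, so confirm the shift on another passage before finalizing the protocol.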